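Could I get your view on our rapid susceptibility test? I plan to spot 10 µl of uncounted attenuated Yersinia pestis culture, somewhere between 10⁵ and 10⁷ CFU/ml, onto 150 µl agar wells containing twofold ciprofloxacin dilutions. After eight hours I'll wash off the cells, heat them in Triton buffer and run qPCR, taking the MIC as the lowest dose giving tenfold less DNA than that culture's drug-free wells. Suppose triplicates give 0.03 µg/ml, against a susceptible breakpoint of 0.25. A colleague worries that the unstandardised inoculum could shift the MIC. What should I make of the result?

Each well receives roughly 1,000 to 100,000 bacteria. As the drop soaks in, ciprofloxacin reaches them from the agar and enters within minutes. At inhibitory concentrations it traps gyrase on DNA and stalls replication, while cells in drug-free wells adjust to the surface and begin dividing.

For the inoculum to shift the MIC, the cells would have to deplete the drug, shelter one another or include a substantial resistant population. At 0.03 µg/ml, a well holds about 4.5 ng of ciprofloxacin, or roughly 8 trillion molecules. That is around 80 million per cell at the heaviest inoculum, far more than the cells can take up, and they do not degrade it. They are also too sparse for much sheltering, and spontaneous resistant mutants are too rare to contribute at these numbers. Comparison with the same culture's drug-free wells cancels the starting count. A shift of one dilution is plausible, but crossing the breakpoint would take more than three.

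Timing deserves a check because Y. pestis grows slowly, and inhibited or dead cells still contain amplifiable DNA. The controls must therefore gain at least tenfold over the treated cells, which takes more than 3.3 doublings. At roughly 1.5 to 2 hours per doubling, eight hours allows four to five, less any lag. That margin is modest, but poor growth would erase the difference and give a falsely high or unreadable MIC. Reaching the endpoint shows that growth was sufficient here. Treated cells may elongate, but their DNA synthesis remains suppressed until harvest, and heating ends further change.

The result should be read as ciprofloxacin susceptible, with an MIC of about 0.03 µg/ml, give or take a twofold dilution. It lies about eightfold below the breakpoint, and inoculum variation across this range is very unlikely to change that classification.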